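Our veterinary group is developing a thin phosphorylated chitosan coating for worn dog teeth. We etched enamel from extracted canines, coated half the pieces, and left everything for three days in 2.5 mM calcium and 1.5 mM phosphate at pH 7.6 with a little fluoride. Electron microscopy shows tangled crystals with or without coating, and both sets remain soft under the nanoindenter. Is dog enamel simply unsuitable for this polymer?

You cannot tell yet, because your solution could give this result even with an excellent coating. At such high supersaturation, calcium phosphate probably forms spontaneously and piles up on any surface faster than a template can organize it. A little fluoride need not prevent that.

Give the polymer about six days in a medium that deposits slowly. Start with artificial saliva of recorded composition. First hold some at 37 °C for a day without teeth, watching for sediment or rising extinction at 405 nm. If either appears, reduce calcium, phosphate or pH and check again.

Next, incubate coated, bare and unmodified-chitosan pieces, with fresh medium every day. The controls should stay nearly free of new mineral. Section pieces at three and six days, looking for parallel crystals growing out of the enamel, and calculate the fraction of hardness regained as (treated − etched)/(sound − etched).

This advice comes from peptide coatings and may not transfer exactly to chitosan on dog teeth. If a thin aligned layer appears only with your polymer, extend the soak.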